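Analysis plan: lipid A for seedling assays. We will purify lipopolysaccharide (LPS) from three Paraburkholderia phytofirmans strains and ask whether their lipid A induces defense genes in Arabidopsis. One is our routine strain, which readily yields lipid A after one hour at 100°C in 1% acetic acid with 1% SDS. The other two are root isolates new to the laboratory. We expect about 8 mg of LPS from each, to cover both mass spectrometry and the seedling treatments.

Confirm on a gel that a small portion of each new LPS cleaves before hydrolyzing the rest. Success with the routine strain does not establish this. In Burkholderia pseudomallei, several strains cleave under our usual conditions, yet another takes 4% acetic acid and 4% SDS for four hours. Our species may have no such exceptions, but missing one would mean spending the stock on a preparation with little free lipid A, and a weak seedling response would then be uninterpretable.

1. Heat a portion of each new LPS in 1% acetic acid and 1% SDS at 100°C for one hour, with the routine strain alongside as a positive control.

2. Run equal loads of treated and untreated material on SDS-PAGE and silver stain. Score cleavage as loss of the O-antigen ladder, or of the intact band if the LPS is rough.

3. If the control clears and an isolate does not, heat a fresh portion in 2% acetic acid and 2% SDS at 100°C for about four hours, taking hourly aliquots for the gel. If intact LPS remains, repeat with both at 4% (w/v).

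4. For any isolate needing escalation, hydrolyze an independent preparation in 1 M (6%) acetic acid at 100°C for 1.5 to 4 hours. Compare the lipid A spectra from the two methods.

5. Matching spectra can conceal damage that both methods cause, so also treat the routine strain under standard and stronger conditions. Look for losses of phosphate (80 Da), aminoarabinose (131 Da) or acyl chains. A difference that the treatment reproduces in this control will not be taken as evidence of strain biology.

Each isolate that clears in the first test will be prepared for the seedlings by the standard treatment. Any other will be prepared under the mildest conditions that remove its intact LPS.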